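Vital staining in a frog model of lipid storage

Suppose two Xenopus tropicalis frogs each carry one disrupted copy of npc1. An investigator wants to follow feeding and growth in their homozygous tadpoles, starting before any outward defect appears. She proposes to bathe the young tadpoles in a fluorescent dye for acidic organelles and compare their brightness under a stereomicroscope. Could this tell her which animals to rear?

The time between staining and scoring can decide whether such a sort works. In 3-day-old npc1 hg37 zebrafish, mutants fresh from LysoTracker Red barely outshine their siblings. After 2 hours without dye, their olfactory placodes are still bright while sibling placodes are not, and nearly every larva chosen on that basis is mutant. A disappointing first look is therefore a poor reason to abandon the dye.

For tadpoles, that schedule is an untested starting point, so begin with one clutch. Stain for 1 hour in the dark with LysoTracker Red DND-99 at 1:1000 in rearing medium. Rinse three times, place each animal in its own well of clean medium, and score the olfactory organs immediately and 2 hours later. Then genotype both bright and dim animals. Should neither reading distinguish the genotypes, try other intervals and identify animals by DNA meanwhile.

If frogs behave like the fish, the first scores will overlap and the later bright group will consist mostly of homozygotes. On that result, the investigator should rear the tadpoles whose olfactory organs remain bright after the 2-hour washout.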